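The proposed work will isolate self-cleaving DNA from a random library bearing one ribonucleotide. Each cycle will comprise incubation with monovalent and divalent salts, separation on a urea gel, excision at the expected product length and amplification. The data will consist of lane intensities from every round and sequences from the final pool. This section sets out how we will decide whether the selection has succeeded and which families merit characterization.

Gel mobility depends on shape as well as length, even in 7 M urea. With carried-over cations, some uncleaved guanine-rich strands fold minutes after cooling and reach the product position. A growing, metal-dependent band could therefore consist of non-catalysts.

All samples will receive EDTA at twice the divalent metal concentration, followed by ethanol precipitation and a rinse in 70% ethanol. We will resuspend them in 7 M urea and EDTA without added salt, then transfer them directly to a waiting gel after five minutes at 90 °C.

Success will require two observations, sought as soon as a band emerges. Both expected fragments must be detectable, using distinct labels flanking the cleavage site. The eluted band must also remain short when heated without salt and promptly rerun beside markers. Families with conserved guanine runs will be tested first, but retained if they pass. A pool dominated by folding will be replaced with an early one.

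Evidence on how often this artifact arises is thin, so these checks will apply however convincing the enrichment appears.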